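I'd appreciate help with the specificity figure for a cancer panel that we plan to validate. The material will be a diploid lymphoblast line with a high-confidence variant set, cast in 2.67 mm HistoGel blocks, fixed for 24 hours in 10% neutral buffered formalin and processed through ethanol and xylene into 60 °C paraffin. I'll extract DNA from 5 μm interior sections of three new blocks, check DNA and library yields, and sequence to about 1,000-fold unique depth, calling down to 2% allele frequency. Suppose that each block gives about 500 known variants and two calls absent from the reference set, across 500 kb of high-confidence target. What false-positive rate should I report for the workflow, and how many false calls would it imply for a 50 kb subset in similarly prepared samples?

I first check whether the interior is properly fixed. Formalin needs to travel only about 1.3 mm, which takes roughly a couple of hours, leaving most of the day for cross-linking.

Could cytosine deamination distort the figure? At 1,000-fold unique depth, a 2% call needs about 20 independent molecules altered at one position. In new, buffered-formalin blocks, I'd expect damage of roughly 0.1% per cytosine or less, about one molecule, so it should seldom reach threshold. Any that does properly counts as workflow error.

Some extra calls could be real subclonal variants in the cell line. Recurrence in unfixed DNA would help identify these, and counting them meanwhile is conservative.

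The denominator is the roughly 499,500 reference positions, since dividing by about 502 calls gives the false discovery proportion, 0.4%.

I would report about 4 false positives per megabase, or 99.9996% per-base specificity, at the 2% threshold. Six calls across 1.5 Mb give a rough 95% interval of 1.5 to 9 per megabase, if independent. For a 50 kb subset of similar sequence composition, that implies 0.2 false calls per sample, or about one in five similarly prepared samples.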